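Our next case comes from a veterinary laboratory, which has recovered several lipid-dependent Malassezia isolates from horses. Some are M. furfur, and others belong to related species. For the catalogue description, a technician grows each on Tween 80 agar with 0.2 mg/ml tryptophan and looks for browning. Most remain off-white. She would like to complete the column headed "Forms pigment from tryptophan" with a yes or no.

She should hold off writing "no". Even a productive M. furfur strain can look blank under those conditions. Nitrogen is just one influence, and the strain's response to carbon and inorganic sulfur counts too.

Have her use mDixon with the peptone omitted, running tryptophan from zero to 0.5 mg/ml. Off-white isolates then need about ten days on a second medium, built from glucose, lipids and salts including sulfate. For the other species this advice is unproven, so she should include a known M. furfur producer and record the media beside every answer.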